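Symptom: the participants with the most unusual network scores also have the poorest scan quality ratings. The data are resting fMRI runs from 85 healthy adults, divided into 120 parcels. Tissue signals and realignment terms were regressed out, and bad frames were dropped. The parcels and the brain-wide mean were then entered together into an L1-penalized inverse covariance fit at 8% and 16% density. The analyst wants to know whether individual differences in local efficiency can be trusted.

The brain-wide mean went into the fit alongside the parcels and was never removed from them. In graphical lasso, that arrangement leaves the link between head motion and graph metrics essentially intact. Both densities also fall within the vulnerable range of about 5–25%, and dropping frames does not cure this. Switching between a voxel average and a parcel average will not help either.

To fix it, take the mean, g, out of the input matrix. Fit x = a + b·g + e to each parcel by ordinary least squares, then rerun graphical lasso on the residuals. Retain an unregressed version, because global regression can distort group contrasts.

To verify the fix, match densities across participants from about 2% to 50% and correlate local efficiency with mean framewise displacement at each. Compare versions with a paired bootstrap over participants. Expect weaker associations in sparse graphs and little to correct in dense ones, although support beyond young adults is lacking. Include mean displacement and average pairwise correlation as covariates in subsequent models.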